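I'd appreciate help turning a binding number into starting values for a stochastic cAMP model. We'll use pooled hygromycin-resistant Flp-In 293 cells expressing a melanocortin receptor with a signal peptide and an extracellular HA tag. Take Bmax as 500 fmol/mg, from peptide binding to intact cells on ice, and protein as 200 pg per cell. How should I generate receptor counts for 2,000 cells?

You're asking one population-wide figure to provide 2,000 individual ones. It can fix their mean, but their spread has to come from other evidence, and selection for a separate trait provides very little.

Your mean is 0.602 × 500 × 200, or about 60,000 receptors. If a quarter of the cells had none, the others would average 80,000. Clustering everyone around 60,000 would then produce too many responsive cells, each with too few receptors.

Although your cells share an insertion site and a resistance marker, you can't assume they express as a clone would. For reasons not yet understood, some GPCR pools cover the whole range from undetectable to very high, and a signal peptide need not cure that.

Stain chilled live cells for HA, which matches the surface compartment your ligand reaches. Run them through the cytometer with parental cells to set the threshold, and keep the negatives in the data. Subtract background, scale to a mean of 60,000 and resample 2,000 values.

If you must start sooner, regard the shape as undetermined. At that same mean, try zero, 25% and 50% negatives, each with expresser coefficients of variation from 0.35 to 1.5, and hold back any conclusion that differs among them until you have the staining.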